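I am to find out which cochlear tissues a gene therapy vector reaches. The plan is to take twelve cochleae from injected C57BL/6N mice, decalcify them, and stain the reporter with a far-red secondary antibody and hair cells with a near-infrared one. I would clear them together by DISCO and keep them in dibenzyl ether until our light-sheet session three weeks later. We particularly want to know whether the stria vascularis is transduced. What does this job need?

The three-week wait is the part I must plan around. After more than one to two weeks in dibenzyl ether, almost all stained, DISCO-cleared cochleae from pigmented mice develop nonspecific fluorescence in the stria. It falls mainly in the far-red and near-infrared, and it can outshine real staining. I could end up reporting strong transduction in tissue the vector never reached.

The long soak is the likeliest culprit, although earlier DISCO steps might set the tissue up for it. The light itself could be autofluorescence connected with fading pigment, or it could be antibody dye gathering in the stria.

My most useful move is to clear in ethyl cinnamate, where signal and background can hold steady for up to several weeks. It also labels mouse cochleae more reliably, with better signal-to-background. I can accept somewhat less transparency and some visible pigment. These are my steps.

1. I will confirm the booking before staining, and set aside extra cochleae to go through everything without primary antibody.
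2. At room temperature, I will take the stained cochleae through 20, 40, 60, 80 and 100% ethanol for an hour each.
3. I will leave them in fresh 100% ethanol overnight.
4. I will transfer them to ethyl cinnamate for at least one night and keep them there.
5. I will image the controls on the first day, which needs a short extra booking, and again beside the samples at identical settings. Any strial fluorescence that rises in them is nonspecific.

If I needed the greatest transparency, I would keep DISCO and time it to finish within a week of imaging. I would not count on rescuing DISCO samples by storing them in ethyl cinnamate without first running those controls. For this job, I will use ethyl cinnamate from the start and keep the session we have.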